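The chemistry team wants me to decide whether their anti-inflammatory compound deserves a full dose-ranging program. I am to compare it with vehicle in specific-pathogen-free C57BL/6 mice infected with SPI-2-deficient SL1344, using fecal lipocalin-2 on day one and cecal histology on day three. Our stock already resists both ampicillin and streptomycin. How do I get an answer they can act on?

The customary start is 25 mg streptomycin, and its weakness here is that my vehicle group could be full of Salmonella with hardly any early inflammation to treat. A useful compound might then look inactive, and we could shelve it for the wrong reason.

With ampicillin I can expect about 100-fold more day-one lipocalin-2, along with stronger cecal pathology and steadier colonization across my three days. Our stock is resistant, so that option is available. Both arms will get a single gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, followed 24 hours later by 5 × 10^7 CFU.

I will measure lipocalin-2 just before infection, then lipocalin-2 and CFU the following day. Vehicle mice should carry around 10^9 CFU/g, with lipocalin-2 near 10,000 ng/g, though our colony's values may differ. If they are colonized but below 200 ng/g, I must revisit the pretreatment before judging the compound. I will use ampicillin and make a recommendation only against clearly inflamed controls.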